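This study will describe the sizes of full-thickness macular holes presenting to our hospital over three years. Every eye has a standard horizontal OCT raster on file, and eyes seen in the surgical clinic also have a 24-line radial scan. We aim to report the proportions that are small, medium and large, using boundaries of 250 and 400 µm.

Graders will use centered radial scans wherever available, measuring the narrowest gap within the widest meridian. Because that meridian is seldom horizontal, rasters alone would undercount large holes. For raster-only eyes, we will list the raw reading as an approximate lower bound, alongside the scan mode and the probable group after adding 45 to 50 µm. Readings within about 40 µm below a boundary more likely belong above it. As this offset may not transfer between devices, we will check it against the mean radial-minus-horizontal difference in eyes with both scans.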